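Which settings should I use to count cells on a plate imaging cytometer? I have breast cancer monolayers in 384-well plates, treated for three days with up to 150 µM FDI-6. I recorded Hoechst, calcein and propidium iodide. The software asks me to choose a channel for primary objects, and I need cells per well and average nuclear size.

Choose calcein, and disable any requirement for a nucleus. At your upper doses, perhaps half the cells could lack Hoechst signal, and propidium iodide may miss them too. Using Hoechst for primary objects would drop them without warning. Add dead cells, make DNA spots children of each body, and keep childless bodies. Export the percentages with undetectable or fragmented nuclei beside nuclear size, which covers only visible nuclei. The effect's size in monolayers is uncertain, so check overlays and hand-count bodies at each dose.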